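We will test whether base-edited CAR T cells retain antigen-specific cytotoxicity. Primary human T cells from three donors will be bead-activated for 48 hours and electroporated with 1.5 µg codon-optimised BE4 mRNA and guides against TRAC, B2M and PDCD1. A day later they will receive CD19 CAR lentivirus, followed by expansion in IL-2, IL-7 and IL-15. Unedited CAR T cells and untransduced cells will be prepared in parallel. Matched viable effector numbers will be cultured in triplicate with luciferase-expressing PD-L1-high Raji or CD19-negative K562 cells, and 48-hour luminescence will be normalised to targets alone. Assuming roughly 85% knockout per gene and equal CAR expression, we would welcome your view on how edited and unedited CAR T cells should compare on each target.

Edited CAR T cells should kill Raji at least as well as unedited ones, possibly somewhat better, while both should leave K562 luminescence near the untransduced control.

The CAR recognises CD19 independently of HLA and carries its own CD3ζ domain, so it needs neither the endogenous TCR nor B2M. Losing PD-1 may help against PD-L1-high targets, although high effector ratios could saturate killing and hide that advantage over 48 hours.

Unedited cells could also recognise Raji's foreign HLA through their TCR. However, unprimed alloreactivity should be small beside CAR-driven killing in two days, and the untransduced cells measure it. The design can therefore show whether antigen-specific cytotoxicity is retained.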